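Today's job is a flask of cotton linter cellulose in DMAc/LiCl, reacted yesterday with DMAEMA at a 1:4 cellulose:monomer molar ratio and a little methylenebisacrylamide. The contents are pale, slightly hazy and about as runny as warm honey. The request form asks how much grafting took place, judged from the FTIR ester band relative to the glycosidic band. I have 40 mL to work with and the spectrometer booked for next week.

My instinct is to pour it into water, but the bisacrylamide is a crosslinker, and that haze could be PDMAEMA microgel. Cellulose would solidify around the particles, and even Soxhlet extraction would leave them there. Most of my apparent grafting could then be loose gel. The particles run to about 30 µm, so I can take them out now.

I will check a drop under dark field and set some mixture aside. Next I will bring 10 mL to 50 mL with dry DMAc containing 6.6 wt% LiCl, centrifuge for ten minutes at 1,450 × g, and pass the supernatant through a 10–16 µm frit. Only then does it go into 500 mL of water.

The precipitate, pellet and untreated portion each get five days of soaking, with fresh water every second day, followed by vacuum drying. I will report I(1724)/I(897) for the filtered material and the pellet mass separately. The untreated portion will reveal my bias, and the pellet should lack the 897 cm⁻¹ band. My index will be relative and will not prove covalent bonding.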